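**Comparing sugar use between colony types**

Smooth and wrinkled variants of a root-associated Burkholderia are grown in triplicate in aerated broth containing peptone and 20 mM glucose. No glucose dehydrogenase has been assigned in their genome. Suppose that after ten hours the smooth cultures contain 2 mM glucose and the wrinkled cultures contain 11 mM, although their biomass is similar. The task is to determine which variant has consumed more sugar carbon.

These readings cannot settle the question. Burkholderia can oxidize glucose to extracellular gluconate, which keeps all six carbons but is invisible to a glucose assay. This can occur even when no gene for the enzyme has been recognized. Depending on the variant, anything from about a third to most of the supplied sugar may accumulate in this form before being used. That range rests on limited evidence, so each culture must be measured.

Collect uninoculated broth and cell-free supernatants through stationary phase, sampling most often as glucose runs low. Determine glucose and gluconate enzymatically or by proton NMR with an internal standard, and check for 2-ketogluconate. With S as their sum in mM:

Net sugar carbon consumed (mmol/L) = 6 × [S(0) − S(t)].

If the smooth cultures held 15 mM gluconate and the wrinkled cultures 6 mM, with no 2-ketogluconate, S would be 17 mM in both. Each would have consumed 18 mmol/L of carbon, whereas glucose alone suggests 108 and 54. Rank the variants only when their changes in S differ beyond replicate variation.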